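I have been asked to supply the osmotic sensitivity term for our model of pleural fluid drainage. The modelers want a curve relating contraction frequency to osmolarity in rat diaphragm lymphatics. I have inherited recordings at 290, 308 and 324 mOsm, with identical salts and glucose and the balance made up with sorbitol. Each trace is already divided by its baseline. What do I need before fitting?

I need new recordings. Sorbitol replacing glucose slows these vessels by roughly a fifth to a half even at constant osmolarity. Here its dose tracks osmolarity, so the drainage model would inherit both effects despite normalization.

High glucose can also suppress beating, so I'll first check ours against 5 mM. If 16.5 mM passes, I'll keep it and vary mannitol, validating against non-suppressive glucose-only controls at equal osmolarity. Mannitol is dependable for only about 20 minutes, so I'll equilibrate in the glucose-only solution and reserve that time for baseline and one challenge.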